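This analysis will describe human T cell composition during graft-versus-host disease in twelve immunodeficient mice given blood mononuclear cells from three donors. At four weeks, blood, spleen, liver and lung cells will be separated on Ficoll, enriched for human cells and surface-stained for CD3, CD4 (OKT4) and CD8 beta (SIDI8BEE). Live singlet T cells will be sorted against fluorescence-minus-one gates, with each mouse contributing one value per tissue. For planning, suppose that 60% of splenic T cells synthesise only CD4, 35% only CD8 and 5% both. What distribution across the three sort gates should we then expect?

Let's follow one T cell out of the spleen. Until harvest, it is activated and repeatedly touching its neighbours, so it could collect membrane fragments carrying the other coreceptor. Would that put it in the double-positive gate? Its synapses are mostly with antigen-presenting cells, and any borrowed protein is usually a small fraction of what a producing cell displays, with no synthesis to replace it. To double our 5%, about one in twenty single-positive cells would need to carry enough to clear the gate. Fluorescence-minus-one controls wouldn't reveal that, but a faint shoulder on the single-positive clouds is much likelier than a shift that large.

Now we dissociate the spleen. Our cell loses its contacts, spends roughly half an hour in Ficoll, then waits through washes, enrichment and staining, mostly in the cold. Membrane exchange slows, and a few hours is too short for much change in its own coreceptors. Some activated cells die, but we have no reason to expect strongly selective loss. If it sticks to a neighbour, the singlet gate will usually remove the pair.

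Finally, it meets the antibodies. A cell making only CD8 alpha homodimers would escape our beta stain. However, conventional CD8 cells carry alpha-beta, including those that switch on CD4 after activation, so this should trim the double-positive count only modestly.

Our cell therefore reaches the laser displaying essentially what it makes. We should expect about 60% in the CD4-only gate, 35% in the CD8-only gate and 5% in the double-positive gate for spleen.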